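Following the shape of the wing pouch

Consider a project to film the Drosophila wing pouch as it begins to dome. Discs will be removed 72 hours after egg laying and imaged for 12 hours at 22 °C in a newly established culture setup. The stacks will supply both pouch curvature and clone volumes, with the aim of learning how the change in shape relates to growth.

These discs are young and must keep growing for half a day outside the larva. Curvature measurements alone would miss a faltering culture and could misrepresent how shape follows growth. Practical experience favours adding adenosine deaminase at this stage, although the size of the gain is unknown. Use 8.3 ng/ml in an established long-term disc medium, and skip methoprene, which gave no evident advantage. Follow clone volumes hourly alongside curvature. Should growth level off, compare siblings with and without the enzyme at 8–12 hours before treating the pause as part of doming.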